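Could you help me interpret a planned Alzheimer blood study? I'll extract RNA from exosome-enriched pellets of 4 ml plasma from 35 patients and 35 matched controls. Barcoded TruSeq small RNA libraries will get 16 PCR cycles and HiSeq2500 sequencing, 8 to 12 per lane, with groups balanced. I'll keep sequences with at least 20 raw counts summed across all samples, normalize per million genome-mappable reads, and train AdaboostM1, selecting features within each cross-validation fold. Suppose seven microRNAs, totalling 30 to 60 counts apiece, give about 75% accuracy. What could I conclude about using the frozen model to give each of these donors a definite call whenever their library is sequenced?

The first thing I'd work out is how many reads each call rests on. A total of 30 to 60 counts across 70 donors is only about 0.4 to 0.9 reads per microRNA per donor. Unless those reads are concentrated in a few people, roughly 40 to 65% of donors will have zero for any given marker, and most others will have one or two. AdaboostM1 would largely be splitting on whether a read happened to turn up.

Ordinary run-to-run differences in yield are mostly handled by normalization, and balanced lanes protect the group comparison. What doesn't cancel is that each run draws a fresh random sample of molecules from the library. At these means, Poisson sampling gives a marker roughly a 45 to 50% chance of switching between detected and undetected in two runs of equal depth. Nearly every donor would therefore present a different seven-marker pattern to the frozen model. Per-million scaling also makes a single read's value depend on library depth, so some thresholds may partly encode depth.

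Selecting features within folds is right, and the 75% could reflect a real group difference. It doesn't mean that the same three quarters of donors will be called correctly each time. As a rough illustration, if every donor had an independent 75% chance of a correct call, two runs would disagree for about 38% of them. Your rate could be lower, but it would have to be near zero for calls to be definite.

You could conclude at most that these microRNAs carry some group-level signal. I'd expect a substantial minority of donors to change calls when the very same libraries are resequenced. For stable calls, measure the candidates by targeted RT-qPCR or digital PCR, or at tens of reads or more per donor if library complexity allows. Then retrain, allow an indeterminate zone, and check agreement between repeat runs.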